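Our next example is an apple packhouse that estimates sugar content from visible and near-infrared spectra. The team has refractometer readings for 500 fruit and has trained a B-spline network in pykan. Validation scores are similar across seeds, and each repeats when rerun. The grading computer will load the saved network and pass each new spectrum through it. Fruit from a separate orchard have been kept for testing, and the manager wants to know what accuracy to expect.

You might hear "pykan" and wonder whether a repeatable score can be trusted. Remember where that worry comes from. If you ask the package to swap its splines for elementary functions, it makes a new round of choices and fits, and identical runs can produce equations of wildly different quality. Anyone delivering such an equation has to repeat that step and check each copy against the original.

But what runs in this packhouse? The saved network does, with its splines intact. Nobody extracts a formula, so the model we evaluate is the very one that grades the apples, and the usual assessment is right.

Choose the network on validation results and freeze it with its preprocessing. Load it on the grading computer and predict the reserved fruit once. Subtract the refractometer values from the predictions. Average those differences for the bias, then take the square root of their mean square for the prediction error. Give the manager both in degrees Brix, and say which varieties and sugar range the test covered.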